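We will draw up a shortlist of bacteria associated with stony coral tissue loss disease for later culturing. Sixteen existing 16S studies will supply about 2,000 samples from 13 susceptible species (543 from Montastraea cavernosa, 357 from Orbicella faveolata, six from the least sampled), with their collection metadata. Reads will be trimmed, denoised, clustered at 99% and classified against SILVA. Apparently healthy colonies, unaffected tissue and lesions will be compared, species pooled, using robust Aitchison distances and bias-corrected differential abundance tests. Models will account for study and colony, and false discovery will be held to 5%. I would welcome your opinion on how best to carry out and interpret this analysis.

Host imbalance deserves a look first. The two commonest species supply 900 samples, or 45%, leaving about 1,100 from eleven others. They could drive a pooled association, but would seriously distort the shortlist only if lesion communities were largely host-specific. Dying coral tissue offers similar nutrient-rich, oxygen-poor conditions across hosts, so substantial overlap is likelier. Refitting without those two species will check this, although six samples cannot support a species-specific claim.

Primer differences matter mainly if the amplified regions differ, since non-overlapping reads cannot be clustered together. Trimming to a shared region, or combining separate analyses at genus level, handles this. Study terms and within-study contrasts should absorb much of the remaining technical variation.

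The plan is sound for a culturing shortlist. Denoise each run separately, remove mitochondrial and chloroplast reads, and use the metadata to check that candidates hold within host species and collection setting. Prioritize prevalent taxa enriched across several studies, especially those raised both in lesions against unaffected tissue from the same colony and in unaffected tissue against healthy colonies. Retain their exact sequences for matching isolates. The result will be a list of disease-associated bacteria, probably including many secondary colonizers, whose roles can then be tested in culture.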